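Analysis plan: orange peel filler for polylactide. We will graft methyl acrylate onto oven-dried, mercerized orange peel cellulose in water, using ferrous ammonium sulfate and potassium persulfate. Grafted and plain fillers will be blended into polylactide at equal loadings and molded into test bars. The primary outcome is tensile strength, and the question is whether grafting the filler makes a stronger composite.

The strength comparison requires filler that actually carries graft. Dried citrus cellulose used directly gains about 2% in mass, whereas a day's stirred soak raises that above 80%. Each 0.5 g portion will therefore stir in 100 mL of room-temperature water for 24 h, then react in that suspension at 55 °C for 120 min, with distilled monomer under a condenser. Nitrogen and less-than-equimolar iron bring no improvement under these conditions, so neither is planned. Only soaked batches with substantial dry mass gain after acetone extraction will enter the analysis as grafted filler.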